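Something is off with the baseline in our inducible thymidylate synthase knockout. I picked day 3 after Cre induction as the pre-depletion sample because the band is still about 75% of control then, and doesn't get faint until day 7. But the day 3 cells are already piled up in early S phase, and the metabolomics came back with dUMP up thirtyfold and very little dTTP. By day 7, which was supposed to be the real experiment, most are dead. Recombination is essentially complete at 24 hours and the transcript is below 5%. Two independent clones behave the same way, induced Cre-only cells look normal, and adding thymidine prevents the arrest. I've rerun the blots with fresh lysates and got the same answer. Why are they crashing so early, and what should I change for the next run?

Your cells are already functionally depleted by day 3. High dUMP, low dTTP and thymidine rescue show on-target loss of thymidylate synthase activity, so day 3 is your experimental sample and day 7 mostly captures thymineless death.

The band is most likely overstating active enzyme, so time depletion by function without waiting for it to disappear. It could be lingering inactive protein or a comigrating protein that the antibody recognizes, and repeating the blot won't distinguish them. Its fading at day 7 is also hard to interpret in dying cells.

Next time, use uninduced cells as the baseline, with matched Cre-only controls, and collect at 12, 24, 36, 48 and 72 hours. Measure dUMP, dTTP, DNA content and viability. Define onset by the rise in dUMP, and take your main sample once dTTP falls but before viability does. Avoid relying on EdU or BrdU intensity, because low dTTP alters their incorporation.

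For tighter timing, induce in your rescuing dose of thymidine (typically 10 to 20 µM), maintain it for four or five days, then wash into medium with dialyzed serum. Sample at 0, 2, 6, 12 and 24 hours alongside cells kept on thymidine. Expect dUMP to be high even before withdrawal.

Bands don't outlast activity in every system, so check residual activity once on day 3 with a tritium-release assay. If you need to explain the band, blot thymidine-rescued knockouts at day 7 or later with your current antibody and an independent one. A persistent band seen only with yours points to cross-reactivity.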